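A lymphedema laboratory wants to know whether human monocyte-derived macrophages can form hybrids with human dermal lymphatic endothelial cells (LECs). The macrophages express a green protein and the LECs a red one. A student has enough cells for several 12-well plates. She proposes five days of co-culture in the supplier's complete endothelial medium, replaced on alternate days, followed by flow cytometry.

**1. Why would a negative result from her plan be hard to interpret?**

The medium could be hiding the cells' ability to fuse. Rodent macrophages and LECs seldom fuse in 10% serum, whereas going without it can make roughly a tenth to a third of LEC-labeled cells double-positive. Repeatedly supplying serum and growth factors would probably work against her. This is not established for human cells or complete endothelial media, so she needs a pilot built around serum withdrawal.

**2. How should she run that pilot?**

She should seed the cells densely enough to touch, borrowing the 1:1 ratio used for differentiated mouse marrow cells, and let them adhere overnight in DMEM with 10% fetal bovine serum. Imaging slides need a 0.2% gelatin coat. On day zero, she washes three times in calcium- and magnesium-free DPBS and changes to low-glucose DMEM plus 1% fatty-acid-free, low-endotoxin bovine serum albumin. These wells receive no serum or endothelial growth factors through day five. Should the medium become acidic, she exchanges part of it for the same formulation in all of them.

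Alongside, she keeps negative-control wells in 10% serum and others in the supplier's medium. Each day she collects replicate wells, gates on viable singlets, and computes 100 × cells with both colors / all cells with red fluorescence.

**3. If the signal rises without serum, has she demonstrated fusion?**

She has not yet done so. Primary LECs may tolerate starvation badly, and a macrophage that eats one acquires its color. She should measure survival in starved monocultures and pool separately grown cells at harvest to estimate background events. Under the microscope, a real hybrid has multiple intact nuclei and both proteins spread through its cytoplasm, while red confined to vesicles suggests engulfment. Confirmed hybrids would show that these cells can fuse under stress, leaving their frequency in patients unknown.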